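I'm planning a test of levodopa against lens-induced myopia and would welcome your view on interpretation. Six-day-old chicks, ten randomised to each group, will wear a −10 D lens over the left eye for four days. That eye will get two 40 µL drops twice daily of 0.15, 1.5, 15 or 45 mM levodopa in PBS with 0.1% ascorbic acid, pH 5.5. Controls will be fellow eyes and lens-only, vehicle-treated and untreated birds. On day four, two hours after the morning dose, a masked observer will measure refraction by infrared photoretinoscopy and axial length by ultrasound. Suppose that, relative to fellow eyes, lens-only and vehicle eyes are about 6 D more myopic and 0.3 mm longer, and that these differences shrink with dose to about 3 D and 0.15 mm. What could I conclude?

Let's put the two readouts side by side. We have 6 D with 0.3 mm, and 3 D with 0.15 mm. Both give 20 D per millimetre, roughly what we expect from a young chick's eye.

Could the drops instead be flattening the cornea or weakening the crystalline lens? We would need about 3 D of optical change, which would leave the excess length largely intact. Here the length difference already accounts for the refractive benefit, leaving little for altered optics to explain. The vehicle birds also show that wetting, acidity and ascorbate have no appreciable effect.

Could the morning dose briefly thicken the choroid and push the retina forward? It might contribute, but we would need about 150 µm within two hours, whereas tens of micrometres is more plausible. Measuring to the sclera would separate that contribution.

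So we can conclude that topical levodopa dose-dependently inhibits lens-induced myopia and the accompanying axial elongation in chicks, by about half at the most effective dose over four days. Comparing fellow eyes with untreated birds will confirm that our reference stayed steady. Durability, the dopamine mechanism and benefit in humans remain separate questions.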